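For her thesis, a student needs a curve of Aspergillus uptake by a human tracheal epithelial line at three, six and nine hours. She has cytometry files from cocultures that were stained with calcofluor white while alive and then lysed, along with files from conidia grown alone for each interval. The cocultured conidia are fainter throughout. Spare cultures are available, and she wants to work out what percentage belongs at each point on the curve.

Build the curve from conidial positions in confocal z-stacks with labeled host membranes. The reason follows from how the signal arises.

As a simple model, write brightness as B = A × W, where A is access to dye and W is the stainability of the wall. Engulfment lowers A. Dividing by a fully exposed control gives

B / B(control) = A × W / W(control).

This ratio measures access only if the two walls stain equally well. However, epithelial cells can lower W without engulfing anything, perhaps by arresting germination, although that mechanism is unproven. Controls of the same age escape this influence. Low W is then mistaken for low A, and nearly all conidia can appear internal before uptake has begun.

One intensity cannot determine two unknowns, so each step must serve to establish location instead.

1. Every conidium must be visible, so label them all with calcofluor before infection. Hold serum constant because it also affects staining.
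2. Location needs a boundary, so fix cultures at each time and apply 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes.
3. A single plane confuses above with within, so scan the complete cell volume.
4. Contact is not entry, so require full enclosure in orthogonal or three-dimensional views.
5. Counts vary, so assess 100–200 cell-associated conidia per well in triplicate wells, across three independent experiments.
6. Each conidium now belongs to one of two classes, so plot 100 × internal / (internal + surface-bound). Conidia lost in washing are uncounted, which means this is not a share of the inoculum.

Verify detection with macrophages, which should internalize roughly 70% or more within an hour. Evidence for the staining error comes from very limited material, so her line may differ. To justify using flow, she would need distinct populations, bright external conidia in coculture, and agreement with stacks, including before appreciable uptake.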